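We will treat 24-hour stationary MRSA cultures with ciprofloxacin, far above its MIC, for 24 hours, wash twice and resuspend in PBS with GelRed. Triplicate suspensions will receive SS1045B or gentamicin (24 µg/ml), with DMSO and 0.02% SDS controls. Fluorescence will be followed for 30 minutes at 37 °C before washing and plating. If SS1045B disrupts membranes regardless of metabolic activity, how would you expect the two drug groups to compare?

I'm starting with what each drug needs from the cell. Gentamicin needs membrane potential for uptake and active translation to kill, and stationary cells held in PBS offer little of either. A compound that disrupts membranes regardless of metabolism needs neither. GelRed is largely excluded by intact membranes, so it should brighten as damage lets it reach nucleic acids.

I do wonder whether ciprofloxacin could leave fragile survivors that exaggerate the effect of SS1045B. For that to explain the result, it would have to weaken most of the cells' membranes or select a rare, unusually vulnerable group. But it targets topoisomerases and kills stationary S. aureus poorly, so much of the original population should survive, leaving little room for such selection. General fragility would also tend to appear as high fluorescence or falling counts in the DMSO control. Comparing counts before and after ciprofloxacin would confirm this, but I don't expect the preparation to change the answer.

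Could cells already killed by ciprofloxacin obscure the signal? Any that are leaky will stain from the outset, equally in all groups. They would have to dominate the suspension to hide further permeabilisation, which is unlikely here, and a rise with SDS would show that there is still room for the signal to increase.

I therefore expect SS1045B, at an effective concentration, to raise GelRed fluorescence within the 30 minutes, towards or possibly beyond the SDS response, and to reduce colony counts substantially. Gentamicin should stay close to DMSO in both fluorescence and survival. The size of the kill will depend on dose and cell density, and the plates are what establish it, since dye entry alone does not prove death. That pattern would support membrane-associated killing of cells that tolerate conventional antibiotics.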